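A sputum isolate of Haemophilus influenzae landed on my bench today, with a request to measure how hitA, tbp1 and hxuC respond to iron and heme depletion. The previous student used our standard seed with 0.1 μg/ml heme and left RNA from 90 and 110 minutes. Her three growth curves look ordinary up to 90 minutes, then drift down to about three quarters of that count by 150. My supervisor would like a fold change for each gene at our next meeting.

A quick answer from the 90-minute tubes could pass off erratic RNA recovery as regulation. They look safe because counts were at their highest, but heme reserves probably give out before viability does. That gentle, repeated decline makes both sets suspect, and dropping the 110-minute set would not fix it. I need to get the seed right first.

First, I will grow seeds for two hours at 37°C in brain heart infusion with 10 μg/ml NAD and heme at 0.1, 0.5 and 2 μg/ml. If this isolate is sensitive, 2 is my best guess.

Second, I will wash once in phosphate-buffered saline with 0.1% gelatin and inoculate about 2 × 10⁷ CFU/ml into broth with NAD, 150 μM deferoxamine and no added heme, keeping replete controls alongside.

Third, I will plate every 30 minutes through 150 minutes. Any reproducible fall will count against the samples taken before it.

Fourth, I will compare total RNA and target yields among independent cultures at both 90 and 110 minutes. The size and onset of this RNA problem are not well documented, and I cannot infer them from counts, so I have to measure them.

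Fifth, I will check that the three targets rise during depletion and drop when I restore iron and heme, while ompP2 holds steady. Fold change is 2^(−ΔΔCt), with ΔCt being target Ct minus gyrA Ct, and ΔΔCt being depleted minus replete ΔCt. I expect at least severalfold induction.

Finally, I will choose the lowest seed concentration that gives lasting viability, reproducible RNA and clear regulation, and report numbers from that condition.

If my supervisor wants a comparison with our standard strain, I will seed both at one concentration they each tolerate. Otherwise I could not tell a strain difference from a difference in how hard I starved them.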